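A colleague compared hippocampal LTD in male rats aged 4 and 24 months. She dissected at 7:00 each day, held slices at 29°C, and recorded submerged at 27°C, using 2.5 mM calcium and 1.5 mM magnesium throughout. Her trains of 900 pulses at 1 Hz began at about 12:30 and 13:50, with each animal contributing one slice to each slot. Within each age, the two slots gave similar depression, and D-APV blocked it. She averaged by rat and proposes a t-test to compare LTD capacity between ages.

Her analysis is appropriate, and she can go ahead.

The thing to rule out in such a comparison is induction too soon after slicing. LTD at 1 Hz takes hours to become fully expressible, and aged tissue lags behind adult tissue. Trains given around four hours can therefore show an age deficit that later fades, even with perfectly matched rest periods.

Her trains, however, began about five and a half hours and just under seven hours after dissection. Both fall within the 5–7 hour period suited to comparing capacity. The slots are balanced across ages, and the similar depression in the two slots indicates that neither group was still climbing. Her temperatures and divalent ion concentrations also suit that window. There is no reason to repeat the experiment with a longer rest or to correct the values for time.

She should finish in the ordinary way.

1. Apply the same criteria for baseline stability and recording quality to both ages, using at least 10 minutes of baseline.
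2. For each slice, average the field EPSP slope over the baseline and over minutes 30–40 after the train.
3. Calculate percentage LTD as 100 × (1 − later slope / baseline slope).
4. Average the two slices from each rat, so that the sample size is the number of animals.
5. Compare ages with Welch's t-test, showing individual rats and the confidence interval for the difference.
6. Present the D-APV recordings separately as evidence of NMDA receptor dependence.

Her methods section should state the interval from dissection to train along with the recording conditions. If the ages differ, she can report a difference in LTD capacity in these slices. If they do not, the confidence interval will show how large a difference remains plausible.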